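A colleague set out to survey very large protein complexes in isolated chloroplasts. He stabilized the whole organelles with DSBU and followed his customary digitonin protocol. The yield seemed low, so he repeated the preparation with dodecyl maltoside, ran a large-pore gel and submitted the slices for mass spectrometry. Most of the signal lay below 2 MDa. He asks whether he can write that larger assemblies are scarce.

Profiles like these arise when cross-linked chloroplasts resist the detergent and their biggest assemblies are spun away before loading. Both detergents he chose have this weakness, so scarcity does not follow. He should repeat with about 1 mM DSBU and solubilize in 1% SDS, relying on the covalent bridges to preserve associations. The large-pore gel then needs 0.1% SDS in its cathode buffer and no Coomassie anywhere. He should compare summed iBAQ above 2 MDa against an SDS extract of unlinked chloroplasts, and report any sizes as apparent.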